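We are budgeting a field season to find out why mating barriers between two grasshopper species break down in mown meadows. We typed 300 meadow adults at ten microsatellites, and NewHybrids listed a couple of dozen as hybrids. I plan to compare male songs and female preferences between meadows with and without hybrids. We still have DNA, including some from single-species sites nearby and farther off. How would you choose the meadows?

Microsatellite alleles can match in length between species that never cross, because the same lengths evolve repeatedly. With ten loci, perhaps a tenth of pure individuals can be misclassified, which would cover all your hybrids. The barriers may be intact, so postpone choosing meadows.

That rate is only a loose guide from slender evidence. Find yours by simulating parentals, F1s, F2s and backcrosses from your near and distant references and analyzing them as before. Multiply the proportion of parentals misclassified as hybrids by 300. Unless your count clearly exceeds this, allowing for uncertainty, you have no demonstrated breakdown to explain.

Next, try Structure at K = 2, and rerun subsets with and without the references. Distrust unstable assignments, and leave NewHybrids-only ones undecided, since Structure misses some crosses.

Spend the first money on thousands of SNPs for flagged insects and references. Choose meadows using individuals that prove admixed and fall between the species on the separating principal component. If none do, strong isolation is supported, and your season could instead ask what maintains it.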